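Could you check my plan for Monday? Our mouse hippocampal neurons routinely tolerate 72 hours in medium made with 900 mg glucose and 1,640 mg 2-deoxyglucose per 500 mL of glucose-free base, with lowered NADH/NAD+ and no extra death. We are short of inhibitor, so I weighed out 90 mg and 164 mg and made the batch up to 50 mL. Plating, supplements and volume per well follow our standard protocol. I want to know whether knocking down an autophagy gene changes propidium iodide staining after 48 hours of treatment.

Your medium is fine to use. Cutting both sugars causes trouble when their concentrations in the well fall. At one glucose to two 2-deoxyglucose, neurons die more as glucose drops, despite receiving less inhibitor. But you also cut the batch volume tenfold. Your 50 mL still contains 10 mM glucose and 20 mM inhibitor, and each well receives its usual supply for a period you already know is tolerated. There is no need to work out the dose again.

1. Plate knockdown and non-targeting control neurons from each preparation.
2. Give each group either your treatment medium or medium with 10 mM glucose and 20 mM mannitol.
3. At 48 hours, stain with propidium iodide and Hoechst, and count with the group labels hidden. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei.
4. Within each group, subtract the dead fraction in mannitol from that in inhibitor.

Compare those differences across independent preparations. A consistently larger increase in the knockdown would indicate that it makes neurons more sensitive to the treatment.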